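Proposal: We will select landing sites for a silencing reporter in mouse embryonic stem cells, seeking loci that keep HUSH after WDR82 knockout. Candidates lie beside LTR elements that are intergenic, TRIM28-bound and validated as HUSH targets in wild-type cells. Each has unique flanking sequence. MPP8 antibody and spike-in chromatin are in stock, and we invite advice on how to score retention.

Review: Distinguishing individual repeat copies would be the obvious concern, but the unique flanks answer it. My concern is how a complex will be recognised where a second one shares its parts. A common identifier keeps reading positive after its intended bearer has gone. Resident staphylococci in mice, for example, can match an inoculated strain by routine typing and disguise its failure to colonise.

Here the common identifier would be MPP8, which also accompanies TRIM28. After WDR82 knockout, it can rise at such LTRs while HUSH is lost, so the stocked antibody could favour unsuitable sites.

Please score retention by TASOR, the defining subunit, endogenously tagged and measured in both genotypes. Widen the candidates to include loci without TRIM28, and tabulate MPP8 changes separately for the two groups. Accept only sites where normalised TASOR holds up, allowing that few may qualify.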